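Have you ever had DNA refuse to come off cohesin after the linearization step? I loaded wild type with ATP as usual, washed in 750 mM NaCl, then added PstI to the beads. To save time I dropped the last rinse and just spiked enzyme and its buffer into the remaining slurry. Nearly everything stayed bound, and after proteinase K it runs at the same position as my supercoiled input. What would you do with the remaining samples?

I'd rinse the remaining beads and digest again, as they are probably fine. The DNA is still supercoiled, so PstI hasn't cut it, almost certainly because of salt carried over from the 750 mM wash. Uncut circles should stay bound.

For anything not yet treated with proteinase K, wash twice with at least ten bead volumes of cold 1× restriction buffer and remove the liquid thoroughly. Resuspend in 20 to 50 µL with about 20 units of fresh PstI, keeping the enzyme below a tenth of the volume. Use your usual time and temperature with gentle mixing, alongside a no enzyme aliquot. Then bring the NaCl to 500 mM to free any cut DNA that is merely sticking, and run both supernatant and beads. You should see linear DNA released and circles retained in the control.

In parallel, digest some naked plasmid in the same buffer. If that fails too, replace the enzyme and confirm that the plasmid has a PstI site. If the bead DNA becomes linear but stays bound, extend the salt wash to 15 minutes at room temperature before suspecting aggregation.

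Samples already treated with proteinase K can't report on release, but they still give you total DNA recovery.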